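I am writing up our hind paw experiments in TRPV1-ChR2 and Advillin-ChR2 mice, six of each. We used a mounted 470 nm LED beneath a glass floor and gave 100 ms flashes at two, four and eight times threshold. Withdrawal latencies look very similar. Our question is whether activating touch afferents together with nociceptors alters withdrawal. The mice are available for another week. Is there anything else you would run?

Yes, vary how quickly the light arrives. Flashes synchronize afferents, so lines that match under them can diverge under gradual illumination. Counterbalance your flashes with at least seven linear 15 s ramps per mouse, ending each at withdrawal. Use one slope throughout, piloted so that the faster line responds in roughly 1–2 s. Compare per-mouse medians and coefficients of variation (SD/mean), since erratic timing within an animal may be the clearest difference. Retain nonresponses as censored. Evidence is limited, so plot both waveforms' latency distributions to see whether your lines separate.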